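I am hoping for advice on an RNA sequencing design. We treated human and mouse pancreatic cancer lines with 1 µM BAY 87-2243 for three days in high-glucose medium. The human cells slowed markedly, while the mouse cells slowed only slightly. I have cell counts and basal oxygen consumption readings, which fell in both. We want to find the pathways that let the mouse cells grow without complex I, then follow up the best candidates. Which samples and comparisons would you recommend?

First find the dose that abolishes maximal, uncoupled respiration in each line. Your mouse cells may still be using complex I, in which case sequencing would compare partial with complete inhibition. They could need roughly twenty times more BAY 87-2243, and neither slower growth nor lower basal respiration rules that out. Evidence for a species effect is thin and confounded with tumour type, so test both lines.

1. Prepare a series from well below 1 µM to at least 20 µM. Also titrate EVP 4593 around 100–200 nM, since its dose tends to transfer better.
2. Read basal oxygen consumption, then add inhibitor, oligomycin, FCCP optimized separately for each line, and rotenone plus antimycin A.
3. Subtract the rotenone/antimycin reading from each FCCP reading. Divide the treated result by the vehicle result, and select the lowest dose giving approximately zero.
4. Make stocks to suit. A 20 µM treatment at 0.1% DMSO calls for 20 mM, so confirm solubility.
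5. Grow each parental line and its isogenic NDUFS3 knockout with drug or vehicle for 72 hours, adding pyruvate and uridine to support the knockouts. For each genotype, percent inhibition is 100 × (1 − treated fold growth / vehicle fold growth). Reject a treatment that inhibits knockouts, because its off-target effects would contaminate your gene list. A large dose that spares them remains acceptable.
6. Permeabilize treated cells and confirm that ATP synthesis collapses on pyruvate and malate but persists on succinate. This locates the block at complex I.
7. Check caspase activation. In supplemented high-glucose medium, expect slowing with little apoptosis. Extensive activation suggests another target, although that inference may fail under nutrient restriction.

Now repeat the growth comparison. If the difference disappears, unequal inhibition probably explained it. If it persists, sequence replicate vehicle and treated cultures at each line's validated doses, and prioritize mouse-line responses that both inhibitors produce and the human line lacks.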